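Recognition depends on a small part of a target, so a probe can see some versions and leave others uncounted. Learn these two examples together.

Antithrombin is used to detect 3-O-sulfate groups on the sugar chain heparan sulfate, but it binds only certain arrangements of them. Deleting one enzyme can eliminate binding even though mass spectrometry still finds most of the modification.

Anti-HA antibody can detect a tagged receptor's immature form on a blot yet overlook the plentiful mature form. Nobody knows why. An antibody to the neighbouring CLIP tag shows both. In each example, a subset passes for the whole.

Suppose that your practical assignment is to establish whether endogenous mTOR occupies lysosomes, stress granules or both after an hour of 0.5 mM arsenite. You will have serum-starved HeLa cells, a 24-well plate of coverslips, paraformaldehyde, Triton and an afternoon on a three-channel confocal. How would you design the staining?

This task also requires seeing every version, so match the parts before choosing a probe.

| Usual probe | What it sees | What it misses |
|---|---|---|
| Antithrombin | Certain sulfated motifs | Other 3-O-sulfated motifs |
| Anti-HA | Immature receptor | Mature receptor |
| Anti-mTOR 7C10 | Lysosomal pool | Granule pool |

The last row comes from qualitative observation and can't be deduced from the others. Differences in epitope access may explain it. With the usual probe alone, you would incorrectly answer "lysosomes only".

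Each pool needs its own antibody: Cell Signaling 7C10 for lysosomes and Santa Cruz sc-1549-R for granules. Unlike the CLIP antibody, the second reagent can't simply replace the first, because it may leave lysosomes looking bare. Both are rabbit, so allot paired coverslips to untreated and stressed cells. Stain one with 7C10 and LAMP1 and its partner with sc-1549-R and G3BP1, reserving wells for mTOR knockdown controls. Calculate enrichment in each marker's mask over nearby cytoplasm, and keep the two antibodies' values separate.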